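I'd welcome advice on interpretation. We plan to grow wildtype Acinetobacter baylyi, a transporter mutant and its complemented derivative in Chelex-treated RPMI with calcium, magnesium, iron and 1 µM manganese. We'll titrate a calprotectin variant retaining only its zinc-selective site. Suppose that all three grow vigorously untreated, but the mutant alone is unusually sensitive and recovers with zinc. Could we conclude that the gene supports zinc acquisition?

Most reviewers would ask about a stray second mutation, but your complemented strain would answer them.

Adding a binding agent to lean medium also raises the possibility of an unintended deficiency, which lowers performance whatever the cells' abilities. Fibroblasts reportedly label their lipids poorly when glucose is cut, probably because synthesis loses its support. Ordinary calprotectin can do something comparable by withholding manganese, suppressing wildtype and obscuring a zinc defect. With that protein, you would use 25 µM manganese without zinc and verify the benefit, as accounts conflict.

Your variant, however, lacks the site that sequesters manganese, and vigorous untreated growth would show that the medium supplies enough. Nothing in the titration takes that supply away. Go ahead with your recipe, normalize each strain to its untreated wells at 10–12 hours, and take that outcome as good evidence that the gene supports zinc acquisition.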